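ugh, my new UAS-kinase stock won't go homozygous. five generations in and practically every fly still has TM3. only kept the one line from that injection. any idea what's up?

Most likely that third chromosome carries a recessive lethal, either a background mutation or the insertion disrupting a gene. Leaky kinase expression that's only harmful at two copies is possible too, but less likely. The line is probably still usable, since most Gal4 experiments only need one copy. Just pick the non-TM3 progeny from your crosses.

If you do want homozygotes, this is how I'd sort it out:

- A background lethal is the best bet if you used an attP site that's normally homozygous viable. Outcross to w1118 for three to five generations, picking orange-eyed non-balancer females because males don't recombine. Then rebalance five to ten single chromosomes separately.
- The insertion itself is more suspect with a random P element. Map it by inverse PCR and cross to a deficiency covering the site. If that combination dies, you need a new insertion. For attP, check whether the empty landing stock is homozygous viable.
- Kinase leak becomes the favorite if outcrossing fails and the site is fine. Keep it balanced or remake it at a quieter site.

Since you said "practically" every fly, try crossing any non-TM3 ones to each other and to wild type. They may be fertile homozygotes that just get outcompeted, in which case you can start a stock from them. If you end up reinjecting, keep three or more independent lines.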